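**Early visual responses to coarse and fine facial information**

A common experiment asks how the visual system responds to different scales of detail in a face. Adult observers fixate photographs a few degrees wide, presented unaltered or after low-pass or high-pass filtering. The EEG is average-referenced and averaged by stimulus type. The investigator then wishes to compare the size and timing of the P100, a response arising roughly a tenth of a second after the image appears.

Score every stimulus type at PO7 and PO8. The traditional electrodes, O1, Oz and O2, may all register a negativity for high-pass faces, making their maxima misleading. Because laboratories obtain mixed results, inspect all five sites condition by condition and use only those that consistently peak positively. Averaging the conditions together can disguise the reversal.

Neither the latency order nor the amplitude order is consistent between laboratories, so assume neither. Apply one window enclosing every condition's peak with a margin, starting from 60 to 140 ms and ending later where necessary.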